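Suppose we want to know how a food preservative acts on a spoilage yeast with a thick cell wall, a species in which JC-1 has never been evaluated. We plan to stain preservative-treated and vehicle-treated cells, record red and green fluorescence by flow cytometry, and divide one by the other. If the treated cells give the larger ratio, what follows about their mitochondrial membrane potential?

Begin with how the signal is meant to arise. JC-1 is a positively charged dye that accumulates in polarized mitochondria. It fluoresces green as a monomer and red when concentrated into aggregates.

1. The cytometer supplies R = red/green, and the observation is R(treated) > R(vehicle). Potential itself has not been measured.

2. To conclude that potential rose, we need a second premise, that R rises and falls with potential in these cells under this protocol.

3. That premise can fail. In one strain of the walled alga Prototheca wickerhamii, the uncoupler CCCP, which should dissipate potential, can markedly raise R. The cause is unknown. For this yeast, that is a risk to test, and we assume neither a normal nor a reversed response.

4. The premise predicts that R(CCCP) will be clearly below R(vehicle). Test it by staining cells after vehicle or after 5, 20 and 50 µM CCCP. Inspect red and green separately, since either can move a ratio. Include dye-free samples, with and without preservative, and keep vehicle and CCCP tubes in every later run.

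5. If R does not fall, try the same reagents on cells known to respond normally. Failure there too points to the reagents or cytometer. If only the yeast fails, different loading or another probe is worth trying, but neither is a proven fix, and each must pass its own uncoupler control.

6. A failed prediction does not establish the opposite premise, because R may not reflect potential at all. We therefore cannot invert the scale. Evidence of oxidative stress or structural injury cannot supply the direction either.

The decision follows from step 4. If CCCP clearly lowers R in the same cells and run, and treated cells are intact and free of preservative fluorescence, conclude hyperpolarization. If CCCP raises R, leaves it flat or was omitted, report the shift and the control's status, and claim at most a possible mitochondrial perturbation of unknown direction.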